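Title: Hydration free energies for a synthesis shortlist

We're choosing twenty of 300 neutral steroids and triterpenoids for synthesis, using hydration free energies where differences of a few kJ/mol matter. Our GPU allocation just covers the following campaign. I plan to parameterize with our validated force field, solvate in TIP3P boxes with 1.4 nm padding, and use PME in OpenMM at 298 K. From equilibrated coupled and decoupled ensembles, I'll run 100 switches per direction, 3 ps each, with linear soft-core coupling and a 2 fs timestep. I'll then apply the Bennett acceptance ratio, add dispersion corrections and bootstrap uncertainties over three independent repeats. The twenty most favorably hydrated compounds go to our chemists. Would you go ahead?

Since we only need a ranking, errors shared by all 300 compounds will do little harm. The molecules are neutral, so 1.4 nm padding with PME should leave small finite-size effects. The force field is validated, dispersion corrections cover the truncated attraction, and soft-core coupling removes the endpoint singularity.

Now picture the water during a switch. In 3 ps we open a cavity for four or five fused rings, displacing very roughly fifteen to twenty-five waters, and ask hydrogen bonds to form around it. Water needs a few picoseconds just to reorient. Insertion will force the solute against unrelaxed solvent, while deletion will leave a cavity that has not finished collapsing. As a rough estimate, we could dissipate tens of kJ/mol or more, against a thermal energy of 2.5 kJ/mol. With 100 switches each way, the forward and sign-reversed backward work distributions may never meet.

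Would using both directions cancel the error? Without overlap, Bennett's method still returns a number somewhere in the gap, which is accurate only if the two sides happen to be nearly symmetric. Forcing water out and letting it return are different processes, so we cannot assume that. Nor should the remainder cancel between compounds, because it depends on size, shape and hydroxylation. All three repeats would share this bias, and bootstrapping cannot recover work values that were never sampled.

I would not launch as written, because I think there is a high risk of errors large enough to reorder the shortlist. First, we should pilot a few compounds spanning size and polarity, lengthening switches to tens or hundreds of picoseconds until the distributions overlap and the estimates stop moving. Second, since the allocation is already full, we should prescreen all 300 with a cheap continuum solvent model and spend the longer switches on compounds near the cutoff for the top twenty.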